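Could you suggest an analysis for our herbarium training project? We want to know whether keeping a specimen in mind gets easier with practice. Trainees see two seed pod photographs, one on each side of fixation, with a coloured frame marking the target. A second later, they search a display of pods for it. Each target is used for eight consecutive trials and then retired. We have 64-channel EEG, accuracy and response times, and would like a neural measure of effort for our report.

The most important job is to identify your late wave before interpreting it. With simple shapes, a late positive component (LPC) falls with repetition, which is read as declining load or effort. Object photographs can instead evoke a negative slow wave at that latency. As it weakens, voltage climbs, so calling it an LPC would make improving trainees appear to be working harder.

1. Reference to averaged mastoids and baseline to the 200 ms before the cue. Pool left and right targets. Keep any simple-shape trials apart, because opposite trends can cancel.

2. Average over all eight presentations, plot Fz, Cz and Pz individually, and map 475–700 ms. A centroparietal positivity calls for conventional LPC scoring. A sustained frontocentral negativity supports a slow wave. Consider location as well as sign, since sign depends on the reference.

3. For the slow wave, extract each trainee's signed mean at Cz over 475–700 ms for every presentation. Do not use positive peaks or rectified area.

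4. Measure the anterior N2 at Cz over 200–250 ms, and the N400 over 350–450 ms at sites chosen from the collapsed map. They are linked to novelty and semantic familiarity, respectively, and are usually most negative for a new target.

5. Run a repeated-measures ANOVA with Greenhouse–Geisser correction. Keep presentations one and two distinct, even if you pool later ones. Calculate the later mean minus the first. A positive value means a smaller slow wave. If its map and repetition pattern match the N400's, it may be lingering familiarity.

6. Compare with behaviour and contralateral delay activity, which should shrink. Use contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms, before search begins. Omit 200–300 ms, where the N2pc grows after first presentation. Do not count on the frontal P170 to confirm long-term storage.

The evidence for this interpretation is thin, so your report should not present the wave as a pure effort measure.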